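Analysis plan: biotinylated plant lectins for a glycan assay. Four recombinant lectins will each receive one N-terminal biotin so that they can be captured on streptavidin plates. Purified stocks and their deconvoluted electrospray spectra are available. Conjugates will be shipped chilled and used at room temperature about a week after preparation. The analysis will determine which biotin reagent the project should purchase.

The unit of evaluation will be the lectin–reagent pair, and the endpoint will be the fraction bearing a single N-terminal label at the time of use. We will not extrapolate from one representative lectin, because reagents perform differently across proteins and even close analogues can differ sharply in stability.

**Eligibility.** Lectins with blocked termini will be excluded. Those with proline second will not receive 2-pyridinecarboxaldehydes (2-PCAs) or triazolecarbaldehydes.

**Reactions.** Small aliquots of every lectin will be tested with two 2-PCAs, a triazolecarbaldehyde, an oxazoline and 2-ethynylbenzaldehyde. The last two can also react with lysine. Reactions will contain 50 µM protein in pH 7.5 phosphate and run for 23 hours at 37 °C with 100 equivalents of reagent, reduced to 10–25 for ethynylbenzaldehyde.

**Yield.** Intact spectra will be acquired before and after dialysis for 24 hours at 4 °C. Single-label yield will equal singly modified intensity over the sum of unmodified and all modified intensities. Multiple labeling will be tabulated separately, and 2-PCA species 18 Da heavier than the dehydrated product will be flagged.

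**Position.** One added mass will not be treated as proof of location, since even 2-PCAs can leave durable adducts at sites other than the terminus or lysine. The frequency and sites of these adducts are unknown. Any pair retaining multiple labels will be dropped unless digestion and tandem mass spectrometry confirm where its single label sits.

**Retention.** Conjugates will be sampled over seven days, both chilled and at room temperature, under dialysis to stop reattachment from hiding decay. Loss will equal 1 − (current labeled fraction / initial labeled fraction). As the assay buffer is rich in protein, we will include a challenge with 1,000 equivalents of dipeptide.

**Decision.** Each lectin will be assigned its best reagent, subject to confirmation with the biotin derivative. A common reagent will be purchased only if all four lectins pass with it.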